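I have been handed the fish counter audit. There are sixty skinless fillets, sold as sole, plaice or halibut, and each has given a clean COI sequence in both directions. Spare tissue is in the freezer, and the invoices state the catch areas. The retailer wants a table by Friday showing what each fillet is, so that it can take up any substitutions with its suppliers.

My first thought is to paste in the best BLAST hits, but that only tells me what the depositors called their fish. If a flounder mitogenome was filed as plaice, flounder could pass as plaice at 100% identity. A stricter threshold would keep that hit, so I need to vet the references first.

I will start by listing the flatfish from those catch areas and their likely commercial substitutes, with synonyms, and marking which lack COI or cytochrome b records. Those gaps matter most, since a missing species cannot challenge a false name. For each species I want several independent sequences, ideally from whole fish identified by morphology. Where there are none, I will obtain vouchers and sequence them.

Next I will align references and fillets over precisely the stretch we amplified and make a bootstrapped maximum-likelihood tree for each marker. Complete mitogenomes get the same scrutiny. Anything sitting with another species, or far from its own, stays out until verified, although it might prove to be a real lineage.

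From the verified records I will calculate distances as differing sites divided by compared sites, and put my cutoff in the gap between within-species and between-species values. I will then compare each fillet with all the other records carrying its best hit's name. One perfect match among otherwise distant namesakes makes that record suspect.

Fillets offer little morphology, but I will check what remains and sequence cytochrome b, which draws on additional records. Hitting the same mitogenome twice will not count as confirmation. Conflicts mean examining both the reference and possible contamination. Plaice and flounder hybridise, so resolving that possibility needs nuclear markers.

I do not know how common bad labels are here, and I will test the finished database on known fish withheld from it. Friday's table gets firm names where the evidence agrees. The rest stay provisional, with tissue retained.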